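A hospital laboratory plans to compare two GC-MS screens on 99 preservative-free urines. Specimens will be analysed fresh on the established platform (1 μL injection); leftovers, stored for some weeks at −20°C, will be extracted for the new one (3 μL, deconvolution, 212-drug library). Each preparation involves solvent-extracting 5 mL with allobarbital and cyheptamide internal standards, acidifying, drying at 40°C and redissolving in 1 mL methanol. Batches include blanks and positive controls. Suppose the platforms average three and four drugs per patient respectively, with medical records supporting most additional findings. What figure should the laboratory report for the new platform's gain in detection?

A GC-MS screen responds to whatever free, extractable drug reaches the column and gives a recognisable spectrum at the right retention time. An extra finding could therefore reflect better detection, a change in the specimen, or a false identification.

Storage deserves attention because only the new platform receives stored urine. With no hydrolysis step, glucuronides are largely invisible, and their breakdown in unpreserved urine could release drugs that the medical records would duly support. Even an instrument that was no better would then appear to find more. However, explaining the gain would require about 99 findings to cross the detection threshold this way. At −20°C, bacterial growth stops and most conjugates are stable for weeks. A few labile ones might contribute, while degradation of other drugs would work against the new platform. Unless the leftovers stood warm for long periods, the net effect should be small.

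False identifications are the second possibility. Deconvolution can match weak background spectra, and 3 μL of methanol can overfill an inlet liner and cause carryover. If these produced the gain, the additional drugs would tend to appear in blanks, follow strongly positive specimens, or bear little relation to each patient's history. Support from the records for most of them argues against this, although a minority remain unverified.

Finally, tripling the injection could account for a substantial share of the extra detections. These would still be real findings by the method as it will be run, so this only prevents crediting the instrument or software alone.

The laboratory should report about one additional drug per patient, from three to four, or roughly 33% more findings. It should describe this as the gain for the complete new method, including injection volume, deconvolution and library, state the proportion supported by records, and note that the new method used frozen specimens.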